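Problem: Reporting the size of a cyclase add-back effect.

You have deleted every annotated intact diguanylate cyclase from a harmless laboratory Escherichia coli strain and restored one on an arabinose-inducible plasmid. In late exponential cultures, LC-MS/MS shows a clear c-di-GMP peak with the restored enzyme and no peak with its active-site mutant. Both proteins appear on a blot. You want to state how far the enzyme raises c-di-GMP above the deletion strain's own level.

A dead cyclase can itself lower c-di-GMP, even taking a near-wild-type pool below detection. Your data show that the enzyme produces c-di-GMP, but the baseline is undetermined.

Grow the deletion strain with empty vector beside both expression strains and wild type with empty vector. Match arabinose, antibiotic and growth phase. Report active minus empty vector, both in the deletion strain, as the net effect. Inactive minus empty vector gives the dead protein's effect. Active minus inactive tests dependence on catalysis but can overstate the rise. Treat missing peaks as upper bounds, and state the detection limit.

If the empty-vector deletion strain retains c-di-GMP, inspect cyclase pseudogenes. A catalytic domain surviving beyond a premature stop may still be made through translational restart or readthrough. Express candidates to test their activity, then delete the positive ones and compare each new strain with its immediate parent.

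Evidence for suppression and pseudogene activity is narrow, and laboratories' results differ. Check your own strain, and confirm with a riboswitch reporter at several growth stages.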